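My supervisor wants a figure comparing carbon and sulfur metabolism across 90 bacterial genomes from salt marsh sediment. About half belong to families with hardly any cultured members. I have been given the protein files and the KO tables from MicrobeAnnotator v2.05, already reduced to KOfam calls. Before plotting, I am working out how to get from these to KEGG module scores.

Not every KOfam profile comes with a bit score threshold, because some rest on too few sequences. MicrobeAnnotator lets all matches to those profiles through, so even my reduced tables could make absent pathways look complete.

Above all, I must delete every KO whose threshold is nonnumeric in the matching release's ko_list. A deleted hit can return only if it scores as well as the weakest sequence used to build its profile. Modules needing KOs that I cannot rescore will appear as unassessed.

The uncultured families face the opposite error, since real but divergent enzymes can miss valid thresholds. I will keep the passing hits and repeat the search unfiltered. An unannotated protein gains a KO only if all its hits reaching half their threshold, with e-values no greater than 1e-5, identify that KO.

The figure will use each protein's lowest e-value accepted hit. Half is not a proven optimum, so I will plot scores before and after each change and examine the alignments behind important shifts.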